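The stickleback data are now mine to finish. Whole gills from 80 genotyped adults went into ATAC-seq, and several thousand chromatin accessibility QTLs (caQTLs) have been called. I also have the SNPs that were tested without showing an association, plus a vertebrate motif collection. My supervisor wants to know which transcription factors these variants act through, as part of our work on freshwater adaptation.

A gill contains pavement cells, ionocytes, mucous cells and blood. If I test everything together, an ionocyte factor's handful of sites could disappear among unrelated caQTLs and motif matches that do nothing. GC matching won't fix that.

So I need single-cell ATAC from adult stickleback gill. Other fish of this species will do, since it only supplies each cell type's accessible regions. For each region set, I'll take the caQTLs inside it and the non-associated SNPs inside it too. With genome-wide controls, I'd just rediscover which motifs that cell type normally contains.

I'll calculate delta as the motif score of the more accessible allele minus that of the other, start by calling absolute values above 2 altered, and vary that cutoff. Each motif and set gets a Fisher's exact test, corrected across them all. Real hits may rest on a few dozen caQTLs, so I'll filter lightly.

Evidence for the gain is limited, so I'll compare with a covariate-matched pooled test and check that affected regions are open in cells expressing each candidate. Any caQTLs missed in bulk will stay missed.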